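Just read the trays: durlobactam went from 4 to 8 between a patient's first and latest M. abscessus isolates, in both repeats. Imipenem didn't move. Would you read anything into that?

Not much on its own, but I'd retest the pair on agar, because broth can hide durlobactam resistance in M. abscessus. A move from 4 to 8 is one doubling dilution, within the normal variation of microdilution, yet a mutant that is highly resistant on agar may move no further than that in a tray. I'd record both values and say that broth shows no meaningful change but cannot exclude resistance.

Getting it twice makes a real difference a little more plausible, but repeats from the same suspension share any inoculum error. Even independent repeats can split consistently if one isolate sits just below 4 and the other just above. A difference in growth rate or clumping could do it too, particularly if the later isolate has turned rough. The unchanged imipenem doesn't exclude something specific to durlobactam. There is also no breakpoint for durlobactam in this organism, so 8 doesn't itself mean it has become resistant.

The retest matters most if the patient has been on durlobactam, and more trays won't settle it. Prepare 7H10 agar in 48-well plates with twofold steps from 1 to 128 mg/L, plus drug-free wells. Spot 15 µL of each isolate at an OD600 of 0.05, side by side on three separate days from fresh cultures. Confirm the inocula by colony count and include ATCC 19977, expecting about 8 mg/L. Have someone read them blind after five days at 37°C, checking that this temperature suits your isolates and agreeing beforehand how to score haze. Add a freshly poured imipenem series with durlobactam fixed at 1 or 2 mg/L, since the combination is more relevant to treatment and the usual 4 could inhibit growth by itself.

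A repeatable rise of fourfold or more on agar indicates reduced susceptibility, though what that means for combination treatment or outcome is unknown. It would justify testing the intervening isolates and sequencing the pair, first to confirm they are the same strain and then to look at ponA1, the β-lactamase and the other cell wall transpeptidase genes. Losing the penicillin-binding protein PonA1 can cause this pattern, but an intact gene doesn't exclude resistance. If the agar values are within a dilution, leave it there, keep both frozen and test the next isolate alongside the first.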